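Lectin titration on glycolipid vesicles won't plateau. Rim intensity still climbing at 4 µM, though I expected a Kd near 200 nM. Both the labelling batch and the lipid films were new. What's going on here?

My first suspect is the new labelled lectin, since overlabelling or aggregation adds nonspecific binding that won't saturate. Test 4 µM on glycolipid-free vesicles, and on glycolipid vesicles with 100 mM competing sugar, keeping osmolarity matched.

If rims persist, remove aggregates and free dye by size exclusion, and check the labelling ratio, aiming for about one dye per protein. If an old or commercial conjugate also stains the blanks, suspect oxidised lipid or a composition error and remake the films from fresh stocks.

If both controls are dark, the binding is specific but weaker than expected. Lectin affinity depends strongly on multivalency, so the films may contain too little glycolipid. Remake them with the glycolipid fully dissolved in chloroform/methanol.

Before refitting, subtract the local solution fluorescence, which rises with concentration and can itself hide a plateau.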